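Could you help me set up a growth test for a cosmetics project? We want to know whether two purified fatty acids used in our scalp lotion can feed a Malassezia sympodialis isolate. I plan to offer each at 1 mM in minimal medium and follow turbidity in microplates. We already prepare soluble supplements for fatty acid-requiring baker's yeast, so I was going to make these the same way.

If that preparation uses Brij-58, your ingredients could falsely appear inert. Starved M. furfur and M. pachydermatis cannot grow in it even with palmitic or oleic acid, whereas both acids work in 1% Tergitol NP-40 (not Nonidet P-40).

That is unconfirmed for your species, so check first. Hold cells for three days without lipid or detergent to deplete carried-over fat, confirming survival in Dixon medium. Inoculate each carrier at 1%, with and without 1 mM palmitic acid. If Tergitol gives growth only with the acid, test your ingredients in it, keeping both controls.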